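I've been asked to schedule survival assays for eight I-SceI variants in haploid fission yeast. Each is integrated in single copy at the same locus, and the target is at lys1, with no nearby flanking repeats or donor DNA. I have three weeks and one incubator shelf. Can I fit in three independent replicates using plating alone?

Unequal plasmid copy number would be the usual objection, but these constructs are all integrated alike.

My schedule does depend on inferring cuts from deaths, and any cell that is cut but lives goes uncounted. Near a dispensable chromosome end, that can be nearly all of them: the tip is shed, and an inward repeat recombines to furnish a new end. However, lys1 is internal, with essential genes on both sides. Neither piece can be discarded, and persistent cutting there does stop growth.

So plating will do. I'll run one replicate each week from fresh cultures, with all eight variants and the no-site control together. I'll divide induced by uninduced colony counts, normalise to that control, and read lower survival as greater activity.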